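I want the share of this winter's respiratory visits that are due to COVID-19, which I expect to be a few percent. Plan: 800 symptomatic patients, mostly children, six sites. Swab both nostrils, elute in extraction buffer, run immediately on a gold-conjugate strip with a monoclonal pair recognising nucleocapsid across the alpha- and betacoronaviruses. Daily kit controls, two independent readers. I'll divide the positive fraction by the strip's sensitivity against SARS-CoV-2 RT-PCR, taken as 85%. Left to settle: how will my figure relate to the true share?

A sandwich strip gives a line for any antigen that both antibodies bind. This pair recognises nucleocapsid across the alpha- and betacoronaviruses, which include 229E, NL63, OC43 and HKU1 as well as SARS-CoV-2. Influenza has an unrelated nucleoprotein and should not react, but seasonal coronaviruses will, and they commonly account for roughly 5–10% of children's winter respiratory illnesses. Kit controls and second readers cannot help, because those lines reflect real binding.

Dividing by 0.85 corrects only for missed COVID-19 cases and inflates the unwanted positives too. As a rough illustration, a true share of 3% gives 2.6% positive strips. If another 8% of patients have a seasonal coronavirus and the strip detects 70% of them, that adds 5.6%. My corrected figure would be about 9.6%, three times the truth.

I will therefore overestimate the share, plausibly severalfold, by an amount that depends on this winter's seasonal coronavirus circulation. I should use a SARS-CoV-2-specific strip, or confirm every positive by specific RT-PCR and divide only the confirmed fraction by 0.85.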